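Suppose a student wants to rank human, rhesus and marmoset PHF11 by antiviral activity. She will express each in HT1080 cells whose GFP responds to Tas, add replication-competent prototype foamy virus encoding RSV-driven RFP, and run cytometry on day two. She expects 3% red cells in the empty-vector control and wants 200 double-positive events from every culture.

**How many control cells does she need?**

Without a pilot, she should assume that 10% of red cells turn green, giving 200/(0.03 × 0.1), or about 67,000. Expecting a green majority suits a Tas-linked marker.

**Can red titer alone rank the proteins?**

No. With this marker, human PHF11 cuts titer roughly threefold but the green share roughly tenfold, so she must report both.

**How many PHF11-expressing cells does she need?**

Allowing for inhibition that strong, she should collect 200/(0.01 × 0.01), or two million, per culture.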